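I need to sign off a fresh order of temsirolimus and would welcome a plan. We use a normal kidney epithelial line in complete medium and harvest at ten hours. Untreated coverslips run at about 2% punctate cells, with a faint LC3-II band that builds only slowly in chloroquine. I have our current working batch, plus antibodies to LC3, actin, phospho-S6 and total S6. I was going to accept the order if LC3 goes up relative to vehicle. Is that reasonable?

Run the fresh order beside your working batch and vehicle, and require the rise in LC3 that you proposed. That criterion can mislead in cells with high basal flux, where a large standing pool of autophagosomes may be cleared faster after treatment and the signal drops. Your cells are about 2% punctate and accumulate LC3-II slowly under blockade. They have little basal flux and almost no pool to drain, so the ordinary reading applies.

1. Seed coverslips and dishes at the same subconfluent density in your usual medium. Give both batches at the same dose, match the solvent in the vehicle wells, and harvest at ten hours.

2. Include your normal chloroquine controls, with and without drug, and check that the cells remain healthy.

3. Fix the coverslips in methanol and stain for LC3. With the labels hidden, examine at least 200 cells per condition and report the percentage containing more than 20 puncta.

4. Measure LC3-II relative to actin, and phospho-S6 relative to total S6. Use the lanes without chloroquine for the phosphorylation result. Choose an exposure that detects the faint vehicle band without saturating the treated bands.

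5. Take the acceptance range from treated-to-vehicle ratios in at least three independent runs of the working batch. Existing records will serve if the conditions were the same.

6. Accept the order if puncta and LC3-II both rise into that range and phospho-S6 is lost. More LC3-II with drug plus chloroquine than with chloroquine alone confirms that formation has increased.

If the working batch responds and the fresh one stays flat or falls, quarantine the fresh one and retest it. If the working batch fails too, or chloroquine alone gives no accumulation, repeat the assay before judging anything. Your sign-off will establish activity at this dose. Should you also need potency, run a dilution series with phospho-S6 as the readout.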